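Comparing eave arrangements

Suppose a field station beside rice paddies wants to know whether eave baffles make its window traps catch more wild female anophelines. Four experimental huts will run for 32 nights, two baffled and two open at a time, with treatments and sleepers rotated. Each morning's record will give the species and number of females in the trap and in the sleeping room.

Judge the baffles by females trapped per hut-night. The trap's share can grow by roughly 20 percentage points with emptier rooms and no detectable rise in catch. Laboratories differ in their findings, so each station should examine its own numbers. Set out trap and room counts by species, and estimate a baffled-to-open ratio for each, adjusted for hut, sleeper and date. Comparing the ratios shows which count shifted. Credit baffles with extra capture only when the trap ratio's lower confidence limit exceeds one.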